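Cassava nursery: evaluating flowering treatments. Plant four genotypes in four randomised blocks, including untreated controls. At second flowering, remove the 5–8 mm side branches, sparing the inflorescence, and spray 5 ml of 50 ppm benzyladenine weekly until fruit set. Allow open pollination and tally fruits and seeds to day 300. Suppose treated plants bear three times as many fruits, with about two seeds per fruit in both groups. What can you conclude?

Let's imagine that we adopt this treatment and next season get no more seedlings than before, although the blocks and controls looked fine. Working backwards, the step we never observed is germination. Could we have rescued inflorescences that only make empty or abnormal seed?

We can put a size on that. Three times the fruits at two seeds each gives three times the seeds. To erase the gain, treated seed would have to be only a third as viable, say 25% against 75%. Cassava does produce some light, empty seed, but we need a large excess caused by treatment. Early inflorescences generally abort because the neighbouring branches outcompete them, so removing those branches gives us no reason to expect defective ovules. Spraying also stops at fruit set, before most seed filling. Unchanged seed number per fruit doesn't prove viability, but it gives no hint of poorer fertilisation or early seed loss. A modest penalty is possible, while one that cancels the gain is unlikely.

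We might also suspect pollen supply, because benzyladenine shifts flowers towards being female. With open pollination, though, the controls and neighbouring plants provide pollen, and two seeds out of a possible three in both groups suggests that it was comparably effective. We would just keep some untreated pollen parents when scaling up.

So we can conclude that pruning plus benzyladenine roughly triples fruit and seed production by day 300, averaged over these four genotypes under these nursery conditions, with no apparent reduction in seeds per fruit. The gain belongs to the combined treatment, since we haven't tested its parts separately. We should expect substantially more usable seed too, and a routine germination test would give us the exact seedling yield.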